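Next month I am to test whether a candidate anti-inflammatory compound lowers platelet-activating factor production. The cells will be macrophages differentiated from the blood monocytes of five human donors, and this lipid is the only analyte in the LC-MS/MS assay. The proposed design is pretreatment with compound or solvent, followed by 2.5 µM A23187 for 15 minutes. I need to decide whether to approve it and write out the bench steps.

I remember a reason to be wary of short ionophore pulses. In M-CSF-derived mouse bone marrow macrophages, they yield substantially less cyclooxygenase and lipoxygenase product than 3 hours with 1% Staphylococcus aureus-conditioned medium. Labs do not all find the same thing, so for that job I would check both stimuli at both durations in my own cells.

Here, though, the cells come from human blood and the sole target is platelet-activating factor. Ionophore does raise that lipid in these macrophages. Neither stimulus raises it markedly in the mouse cells, and their ranking for other lipids gives me no reason to alter this design.

The steps will be these.

1. I will plate equal cell numbers and keep each donor separate, so that every treated well has a partner from the same person.
2. I will pretreat with compound or solvent, keeping the final solvent concentration identical.
3. I will add 2.5 µM A23187 in calcium-containing buffer for 15 minutes at 37 °C, staggering additions to keep the timing even. Each pretreatment also gets an unstimulated well.
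4. I will stop with ice-cold methanol containing a deuterated platelet-activating factor standard. I will collect cells and supernatant together, since much of this lipid can stay with the cells.
5. I will extract the samples along with a cell-free blank and quantify against a calibration curve, making sure the chromatography separates the analyte from lysophosphatidylcholines of the same nominal mass.
6. I will measure viability in parallel wells, so that toxicity is not mistaken for inhibition.
7. I will calculate the rise over the unstimulated well, then compare compound with solvent within each donor.

The trigger suits both the cells and the analyte, so I am approving A23187 as proposed.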